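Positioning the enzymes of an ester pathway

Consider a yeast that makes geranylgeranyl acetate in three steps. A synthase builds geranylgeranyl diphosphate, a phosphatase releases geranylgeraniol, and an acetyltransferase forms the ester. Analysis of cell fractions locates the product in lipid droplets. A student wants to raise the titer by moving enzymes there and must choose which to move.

Only the acetyltransferase has an uncharged, oily substrate, so it should be anchored first and alone. Bringing its partners along seems efficient, but anchored proteins apparently compete for space, and the most useful enzyme may be displaced. The student should compare both orientations of this fusion with the parent, then try the synthase alone, facing the cytosol. Only individually beneficial fusions merit combining. Because the sparse evidence on co-anchoring ranges from heavy losses to slight gains, every combination must be measured against the best single fusion.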